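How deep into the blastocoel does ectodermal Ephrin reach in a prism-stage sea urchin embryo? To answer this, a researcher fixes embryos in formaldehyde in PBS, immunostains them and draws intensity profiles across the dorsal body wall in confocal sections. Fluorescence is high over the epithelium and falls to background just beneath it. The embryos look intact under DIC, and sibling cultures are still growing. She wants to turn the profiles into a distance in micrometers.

Begin with where the fluorescence comes from. Ephrin is attached to membrane, and ectodermal membrane includes both cell bodies and cytonemes. These basal, actin-containing projections are 0.1–0.2 µm across and up to 15 µm long. Schematically:

Observed signal = B + fC

Here B is cell-body signal, C is the signal from intact cytonemes, and f is the fraction that survives preparation. C exceeds B, but formaldehyde in PBS or seawater, like cold methanol, brings f close to zero. B remains, so the correct tissue lights up while the apparent reach shrinks by as much as 15 µm. Rescaling cannot restore an absent structure, and good overall shape says nothing about f.

The remedy must therefore act during fixation. PEM buffer preserves the projections, probably by binding calcium and steadying the cytoskeleton as crosslinks form. The procedure follows from this.

1. Freshly prepare 4% formaldehyde in 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂ at pH 6.8. Some variants add 0.2% Triton X-100.
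2. Since seawater's roughly 10 mm-molar calcium uses up EGTA, concentrate the live embryos and remove all the liquid you can.
3. Add 20 or more volumes of fixative and let them settle for 20 minutes at room temperature. Rinse gently in PBS.
4. Test spares with phalloidin against seawater formaldehyde, choosing the variant with long projections and an intact blastocoel. This matters because the concentrations, volume and temperature are borrowed from general practice.
5. Block, stain and image the ectoderm in profile, including at least 15 µm of blastocoel.
6. Locate the basal surface by DIC and measure to the farthest Ephrin signal on actin-positive threads. Ventral threads should lack Ephrin.
7. Confirm that projections precede fixation by imaging live embryos expressing membrane GFP or Lifeact-GFP.

Compare intensities only among identically fixed embryos. Support for this method is qualitative and limited to one ligand in one species, and the measured reach does not show that signaling requires cytonemes.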